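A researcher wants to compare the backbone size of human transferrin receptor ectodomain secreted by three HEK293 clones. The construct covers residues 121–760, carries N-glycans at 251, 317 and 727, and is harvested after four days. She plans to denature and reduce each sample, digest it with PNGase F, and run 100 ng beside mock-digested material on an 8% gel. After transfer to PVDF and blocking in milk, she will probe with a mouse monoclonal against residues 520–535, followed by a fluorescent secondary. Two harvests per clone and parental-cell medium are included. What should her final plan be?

The comparison depends on the antibody recognising the receptor after digestion. PNGase F converts each glycosylated asparagine to aspartate, which can alter an epitope containing that site, but residues 520–535 lie far from 251, 317 and 727 in sequence. An antibody against this short stretch is also likely to recognise reduced, denatured protein, so detection should be comparable in digested and mock lanes.

Remaining carbohydrate could masquerade as a longer backbone. However, the receptor's O-glycosylation site at residue 104 lies outside the construct, and HEK293 N-glycans should be susceptible to PNGase F after denaturation, with the usual nonionic detergent added to counter SDS. Partial digestion would probably appear as a ladder between the mock band and the expected product of about 72 kDa, plus any tag.

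Endogenous shed receptor carries the same epitope and is only slightly longer, but it should be scarce beside 100 ng of recombinant protein, and parental medium tests for it. If the samples contain serum, albumin could crowd this region, although a troublesome load would probably show as visibly distorted bands. Clipping during four days of culture is possible, and the duplicate harvests will help distinguish variable degradation from a consistent clone difference. An 8% gel should resolve changes of a few kilodaltons, though not a few residues.

She should proceed as planned. Digested bands that migrate together in both harvests would support the same backbone size within the gel's resolution, with differences confined to the mock lanes attributable to N-glycosylation.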